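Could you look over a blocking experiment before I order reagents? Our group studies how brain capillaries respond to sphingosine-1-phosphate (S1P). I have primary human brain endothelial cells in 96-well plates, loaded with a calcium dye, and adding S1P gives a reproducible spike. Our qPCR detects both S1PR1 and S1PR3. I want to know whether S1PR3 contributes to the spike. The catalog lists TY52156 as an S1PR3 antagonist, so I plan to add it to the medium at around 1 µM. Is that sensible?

An antagonist's selectivity label describes the receptors on which it was characterized, and for S1P drugs those are mammalian. Your cells are human and directly exposed to the medium, so the label applies and TY52156 is a reasonable choice.

The label becomes unreliable when the drug is carried into a system such as the zebrafish embryo. There, TY52156 at 100 µM in the water appears to act on S1pr1, and you would choose a drug by testing which fish receptors' overexpression phenotypes it rescues. Your experiment involves neither fish receptors nor uptake into an embryo, so go ahead in the ordinary way.

1. Prepare a dilution series around your planned dose, such as 0.1, 0.3, 1, 3 and 10 µM. Keep the solvent concentration equal in every well.
2. Preincubate the cells with drug or vehicle for about 30 minutes, and check that the drug alone does not shift baseline fluorescence.
3. Add S1P at a concentration that gives a strong but submaximal response, since excess agonist can mask competitive inhibition. Include wells that receive only the S1P carrier.
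4. Subtract the baseline from each peak and express the result as a fraction of the S1P response in vehicle-treated wells. Repeat with independent cultures.
5. Stimulate separate drug-treated wells with an unrelated agonist, such as ATP, to check that the cells can still mobilize calcium.
6. If the conclusion is central to your project, confirm it by knocking down S1PR3.

A dose-dependent fall in the S1P spike, with the ATP response intact, supports a contribution from S1PR3.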